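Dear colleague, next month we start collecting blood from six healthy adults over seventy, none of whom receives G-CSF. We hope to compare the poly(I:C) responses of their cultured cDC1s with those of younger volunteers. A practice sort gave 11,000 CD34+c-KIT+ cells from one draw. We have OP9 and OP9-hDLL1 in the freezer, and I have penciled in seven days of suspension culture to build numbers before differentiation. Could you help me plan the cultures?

I would plate on the day of the sort and obtain human bone marrow mesenchymal stromal cells (MSCs) beforehand. Without mobilization, blood progenitors can fail to grow in suspension, and your two mouse lines support them weakly. Substituting MSCs for ordinary OP9 should give approximately ten times more live cells, around 100 per progenitor, and a richer cDC1-like fraction.

The day before, irradiate MSCs (16 Gy) and OP9-hDLL1 (30 Gy). Combine them at 2,250 and 750 per well of a round-bottom 96-well plate, in IMDM containing 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.

Next day, rinse off loose feeders and add 1,000 progenitors per well. Give 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF. Exchange half, with cytokines, weekly.

The evidence is limited and not every lab agrees, so rehearse with both age groups, keeping some OP9 wells for comparison. Count XCR1+CLEC9A+ cells on days 14 and 21 to choose your harvest day. Sort those for stimulation, since CD141 also marks monocytic cells here.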